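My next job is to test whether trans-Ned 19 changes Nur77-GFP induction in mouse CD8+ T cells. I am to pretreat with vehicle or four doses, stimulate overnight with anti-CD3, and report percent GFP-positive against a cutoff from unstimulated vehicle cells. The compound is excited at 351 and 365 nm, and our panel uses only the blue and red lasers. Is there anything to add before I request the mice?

Skipping UV doesn't keep this compound from adding GFP-channel signal in CD4+ cells, and I suspect CD8+ cells are no different. Negatives nudged over my cutoff would pass for Nur77 induction.

I'll give nontransgenic CD8+ cells vehicle or the top dose, stimulate and acquire them identically, and apply the vehicle cutoff to both. Wherever any extra light originates, it can't be GFP. If nothing moves, one cutoff will do. Otherwise, gating each dose on nontransgenic cells loaded with that dose seems a fair solution. I'm adding a nontransgenic littermate to the request.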